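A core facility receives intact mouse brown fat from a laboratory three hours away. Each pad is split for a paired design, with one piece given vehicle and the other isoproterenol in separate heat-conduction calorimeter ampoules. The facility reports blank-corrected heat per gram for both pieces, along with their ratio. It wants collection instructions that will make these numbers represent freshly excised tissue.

Hours on ice depress basal heat but largely spare stimulated heat. Let fresh outputs be B and S, and let f be the fraction of basal output surviving transport. The measured ratio is S/(fB), which is inflated by 1/f. With ice, f can approach one half despite preservation buffer and rewarming. Because S barely changes, a strong stimulated signal cannot establish f.

Therefore, transport tissue in nutrient-containing DMEM at 37 °C, where f stays near one for up to six hours. That estimate rests on limited evidence, so measure f directly as held basal output divided by fresh basal output.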